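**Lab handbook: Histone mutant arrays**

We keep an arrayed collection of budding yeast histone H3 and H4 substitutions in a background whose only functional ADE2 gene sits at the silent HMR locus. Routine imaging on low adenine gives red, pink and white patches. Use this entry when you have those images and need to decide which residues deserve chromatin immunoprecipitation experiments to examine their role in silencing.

1. Pin all mutants on adenine-free agar, because colour can be unreliable for partial defects even though it finds severe ones.
2. Incubate until a mild control outgrows wild type, so that modest effects are visible.
3. Score growth from 1 (strong) to 4 (wild type), and keep all 1s and 2s to capture intermediate defects.
4. Neither add nor reject strains for colour, since pinkness may have other causes.
5. Compare both readouts by the proportion of known silencing mutants per class, because this rule is borrowed from fission yeast deletions and may not transfer.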